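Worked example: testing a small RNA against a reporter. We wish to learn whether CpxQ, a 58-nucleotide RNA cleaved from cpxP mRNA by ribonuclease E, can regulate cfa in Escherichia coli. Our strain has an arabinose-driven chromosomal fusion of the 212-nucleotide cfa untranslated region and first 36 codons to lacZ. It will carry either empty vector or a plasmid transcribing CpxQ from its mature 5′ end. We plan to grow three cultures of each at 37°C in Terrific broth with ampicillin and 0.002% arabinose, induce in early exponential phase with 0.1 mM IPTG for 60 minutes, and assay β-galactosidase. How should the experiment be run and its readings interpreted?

Transcription from the mature end gives CpxQ a 5′ triphosphate, whereas cleavage leaves a monophosphate that can stimulate ribonuclease E. To defeat this test, regulation would have to depend almost entirely on that end. This is unlikely, because the pairing sequences and Hfq-binding features are retained, and cellular pyrophosphate removal can also generate monophosphate. The difference may alter the magnitude, but the question is whether CpxQ can regulate cfa at all.

Stable β-galactosidase made before induction will also soften any repression. With roughly two doublings in 60 minutes, even complete shutoff would lower specific activity only about fourfold, which still leaves a useful range.

The experiment can therefore run as planned. Overnight cultures should be diluted into the ampicillin and arabinose medium, and both strains given IPTG at matched early exponential densities. After 60 minutes, OD600 is recorded, cells are permeabilized, and ONPG hydrolysis is measured within its linear range. Miller units are then expressed relative to the induced empty vector. With similar growth, reproducibly lower activity indicates repression and higher activity indicates activation, most plausibly post-transcriptional because the native promoter has been replaced. Unchanged activity means no detectable regulation under these conditions. Establishing direct pairing would require compensatory mutations.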